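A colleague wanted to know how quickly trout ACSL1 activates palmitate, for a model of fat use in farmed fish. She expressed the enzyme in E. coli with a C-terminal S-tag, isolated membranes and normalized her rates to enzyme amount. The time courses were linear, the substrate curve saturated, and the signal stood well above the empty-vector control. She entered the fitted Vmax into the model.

Her Vmax may be too low. A short C-terminal tag can leave a long-chain acyl-CoA synthetase roughly tenfold less active per enzyme than an N-terminal tag does, while still passing every check she ran. She should put a hexahistidine tag at the N-terminus, stop translation after the last native residue, and remeasure. The tenfold estimate comes from human ACSL6 and results vary between labs, so she must check it in trout. She should express old, new and untagged constructs separately, quantify them with one anti-ACSL antibody, and use untagged values if they disagree.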